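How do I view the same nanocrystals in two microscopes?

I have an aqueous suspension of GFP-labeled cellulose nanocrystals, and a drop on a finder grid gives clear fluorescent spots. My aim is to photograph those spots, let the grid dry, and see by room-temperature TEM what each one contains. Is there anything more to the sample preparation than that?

Yes, you need to immobilize the crystals in gelatin before taking either image. Evaporating water drags them around and clumps them, so your wet map would no longer describe the grid. Alignment beads cannot correct for crystals moving independently, and drying first sharply dims GFP. Gelatin keeps them separate, bright and stationary while leaving them visible in TEM.

1. Mix labeled crystals at 0.002 mg/mL with an equal mass of 2% gelatin, giving 1% gelatin.
2. Warm to 45 °C for 15 minutes, then cool to room temperature.
3. Leave 5 µL on a Formvar/carbon finder grid for 2 minutes and blot.
4. Record fluorescence promptly, noting landmarks and choosing spots clear of the bars. This comes first because electrons damage the sample.
5. Let the grid dry and relocate the spots in TEM, without washing or staining.

The supporting evidence is limited, so confirm that neighboring spots form the same pattern in both images, and run a gelatin-only blank. Take dimensions from a separate, negatively stained grid without gelatin, because crystals may appear longer in it.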